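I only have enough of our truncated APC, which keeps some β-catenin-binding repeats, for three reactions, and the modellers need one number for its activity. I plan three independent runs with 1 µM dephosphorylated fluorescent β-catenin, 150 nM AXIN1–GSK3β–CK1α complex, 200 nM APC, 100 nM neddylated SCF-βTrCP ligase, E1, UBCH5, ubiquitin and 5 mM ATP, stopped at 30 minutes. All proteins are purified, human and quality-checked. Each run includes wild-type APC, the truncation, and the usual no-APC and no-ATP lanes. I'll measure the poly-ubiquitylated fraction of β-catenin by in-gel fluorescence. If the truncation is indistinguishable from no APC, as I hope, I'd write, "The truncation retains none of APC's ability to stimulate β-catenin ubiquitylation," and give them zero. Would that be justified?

Matching the no-APC lane means zero stimulation only if that lane leaves room for an increase. AXIN1 already brings β-catenin and both kinases together, so phosphorylation and ubiquitylation can proceed without APC.

Converting all of your 1 µM substrate takes about seven β-catenin molecules per AXIN1 complex and ten per ligase. Over 30 minutes, that is only 0.2–0.3 molecules per minute each. Even allowing for several phosphorylations and ubiquitin transfers per molecule, the APC-free reaction could plausibly finish early. ATP at 5 mM is ample, so β-catenin may well run out first, and further chain growth would not increase the poly-ubiquitylated fraction.

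A truncation that accelerated the reaction severalfold could then look identical to no APC, and its remaining binding repeats make residual activity credible. The no-ATP lane cannot detect this ceiling. Wild type clearly exceeding no APC would argue against it, but if all three lanes matched, you would learn of the problem only after spending your truncation.

So the 30-minute match alone would not justify your sentence or a zero. First run a time course with just wild-type and no-APC reactions, perhaps at 1, 2, 5, 10 and 30 minutes, to find where both are still rising and clearly separated. Then spend your three truncation reactions in that window, withdrawing small timed aliquots to obtain rates.

Give the modellers the truncation's rate increase over no APC as a fraction of the wild-type increase, with its confidence interval. If that is near zero, write, "The truncation produced no detectable stimulation under these conditions," and state the upper limit.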